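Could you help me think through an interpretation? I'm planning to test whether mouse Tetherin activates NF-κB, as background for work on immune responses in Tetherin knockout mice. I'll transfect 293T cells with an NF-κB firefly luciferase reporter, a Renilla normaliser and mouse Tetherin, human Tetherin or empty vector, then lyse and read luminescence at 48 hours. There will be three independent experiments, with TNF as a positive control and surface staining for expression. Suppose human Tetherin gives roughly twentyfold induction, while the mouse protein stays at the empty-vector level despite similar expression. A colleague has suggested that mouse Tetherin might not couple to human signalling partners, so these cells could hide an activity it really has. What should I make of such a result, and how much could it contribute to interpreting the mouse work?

Human Tetherin and TNF show that the pathway responds, and surface staining excludes poor expression. Your colleague's explanation requires a species barrier, but the relevant machinery, including TRAFs, TAK1 and IKK, is highly conserved, and mouse signalling proteins generally work well in 293T cells. A mismatch is possible, but a difference between the poorly conserved Tetherins themselves is much likelier, especially with no response even on overexpression.

I would conclude that mouse Tetherin lacks the human protein's robust NF-κB activation in this assay. That is useful supporting evidence against direct NF-κB signalling as the explanation for a knockout phenotype, although it won't identify the mechanism that operates in the mice.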